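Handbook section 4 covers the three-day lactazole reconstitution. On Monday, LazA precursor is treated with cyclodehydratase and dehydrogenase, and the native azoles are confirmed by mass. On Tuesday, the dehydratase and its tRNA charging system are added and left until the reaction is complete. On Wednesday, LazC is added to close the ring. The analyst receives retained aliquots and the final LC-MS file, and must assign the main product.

1. Predict mainly Dha4-lactazole, 18 Da below native. Existing azoles do not block dehydration, and with LazC absent, all five free serines react.
2. Check the aliquot taken just before LazC. Exhaustive dehydration removes about 90 Da, while the native pattern removes 72 Da.
3. Extract doubly charged ions at m/z 692.20, 701.20 and 710.21 with 0.1 m/z windows. Searching only the middle, native value misses the expected major product.
4. Expect 710.21 to dominate instead if LazC went in with Tuesday's dehydratase, probably because cyclization then outruns one dehydration.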